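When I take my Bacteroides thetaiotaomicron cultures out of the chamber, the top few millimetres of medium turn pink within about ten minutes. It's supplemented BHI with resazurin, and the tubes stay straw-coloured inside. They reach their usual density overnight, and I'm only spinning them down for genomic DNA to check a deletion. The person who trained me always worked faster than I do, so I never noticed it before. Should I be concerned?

No, this is normal. Oxygen diffuses in at the surface once the tubes leave the chamber and turns the reduced, colourless indicator pink. Straw-coloured medium inside the chamber and the usual overnight density tell you that the cultures were properly anaerobic while growing. Your trainer probably just had them in the centrifuge before the colour appeared.

B. thetaiotaomicron stops growing in air but survives it for hours, and this exposure won't affect your genomic DNA or the deletion check. There is no need to hurry. Spin 1 to 2 mL at about 10,000 g for two minutes, pour off the medium, and either extract straight away or keep the pellet at minus 20 °C. If you might want to keep the strain, make a glycerol stock before taking the tube out, so it's ready when the PCR confirms the deletion.

Speed would matter more for RNA or metabolite work, because the cells respond to oxygen within minutes. The colour is only worth investigating if medium turns pink inside the chamber, or stays pink after a night in there, in which case check the catalyst, the hydrogen level and the age of your cysteine.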